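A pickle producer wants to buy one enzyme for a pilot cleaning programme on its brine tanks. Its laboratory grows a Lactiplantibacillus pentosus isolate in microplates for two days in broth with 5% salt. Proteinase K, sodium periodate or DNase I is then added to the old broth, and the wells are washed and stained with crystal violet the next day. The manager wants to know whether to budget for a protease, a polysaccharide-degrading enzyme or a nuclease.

**Question 1. Can the laboratory assume that all three reagents will lower staining, with DNase doing least?**

No. Absorbance is roughly retained biomass multiplied by dye bound per unit biomass. Protease and periodate can both raise it, possibly by loosening a layer that stays attached and takes up more dye. Extracellular DNA may be the scaffold even at two days, and DNase can work in salty spent broth, so it could be the only reagent that lowers staining. Evidence for this pattern is limited, and protease or periodate disperses many biofilms, so this isolate needs its own test.

**Question 2. How should that test be run?**

First, extract matrix from density-matched biofilm and planktonic cells with cation exchange resin. Compare fluorescence near 280 nm excitation and 370 nm emission. Similar intensities hint at ordinary surface protein and make DNA worth considering as the scaffold.

Second, measure a time course and stain some wells when treatment begins. If the film is still accumulating, the treatment tests development as well as removal.

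Third, give each reagent a control containing its complete buffer, plus cell-free blanks. Additives such as SDS can bind the dye.

Fourth, photograph the wells before dissolving the stain, since wider coverage may reveal rearrangement.

Fifth, calculate R = (treated absorbance − its blank) / (buffer control absorbance − its blank), and test for changes in both directions.

**Question 3. How does R guide the purchase?**

An R below one supports a role for the target in retaining or building biomass. An R near one is inconclusive until the reagent is shown to work in that broth. An R above one proves neither growth nor absence of the target, so count attached cells. Equal or fewer cells point to altered dye binding, while more point to growth or better retention. If only DNase lowers R, shortlist the nuclease, then retest it briefly on washed films, since cleaning conditions may change the pattern.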